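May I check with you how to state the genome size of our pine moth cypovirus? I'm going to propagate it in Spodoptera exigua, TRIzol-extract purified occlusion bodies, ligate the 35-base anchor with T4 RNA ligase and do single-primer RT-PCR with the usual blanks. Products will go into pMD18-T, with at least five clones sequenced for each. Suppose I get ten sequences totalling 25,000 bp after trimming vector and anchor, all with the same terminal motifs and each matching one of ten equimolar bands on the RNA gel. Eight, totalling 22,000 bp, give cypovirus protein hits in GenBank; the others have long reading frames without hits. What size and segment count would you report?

The only real question is whether the two sequences without hits belong to the virus. Could they be host RNA or cloning products? They would have to come through occlusion body purification, carry the same terminal motifs as the eight recognisable segments, and match gel bands present in the same molar amount. Stray RNA wouldn't do all that, whereas segments packaged one copy per particle would. Cypovirus proteins also diverge considerably, so long reading frames without GenBank matches are unsurprising.

Ten sequences account for all ten bands, and ten is the usual number for a cypovirus. Anchor ligation captures the ends, and you have already trimmed the anchor and vector, so nothing needs adding or subtracting. Quoting 22,000 bp would simply omit 3,000 bp of genome.

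I'd report a double-stranded RNA genome of 25,000 bp in ten segments, eight encoding proteins similar to those of known cypoviruses and two encoding putative proteins with no database match.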